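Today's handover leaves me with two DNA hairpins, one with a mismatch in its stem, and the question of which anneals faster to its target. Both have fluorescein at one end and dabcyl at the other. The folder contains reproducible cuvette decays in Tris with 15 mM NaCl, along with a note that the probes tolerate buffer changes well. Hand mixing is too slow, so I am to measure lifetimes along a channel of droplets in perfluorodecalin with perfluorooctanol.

What catches my eye is 15 mM NaCl next to that particular oil mixture. With so little salt, a labelled hairpin can decay differently inside these droplets, however tolerant it seems in a cuvette. I could end up crediting the mismatch with something the interface did.

It is tempting to think that low salt keeps DNA repelled from the surface and is therefore safer. That gets the trend backwards, because adding salt is what restores the cuvette behaviour, although the reason remains open.

I will therefore make every aqueous feed in 25 mM Tris at pH 7.5, 150 mM NaCl and 0.2 mM MgCl2, and use 1 µM hairpin. That salt level comes from just one construct, so both of mine need testing. For each hairpin and its duplex, I will set the droplet lifetimes and amplitudes beside new cuvette values. Any disagreement means more salt in both formats, with a better-passivating surfactant as my fallback. Once equilibrated samples also read identically from junction to outlet, I can compare the two rates in one common buffer.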